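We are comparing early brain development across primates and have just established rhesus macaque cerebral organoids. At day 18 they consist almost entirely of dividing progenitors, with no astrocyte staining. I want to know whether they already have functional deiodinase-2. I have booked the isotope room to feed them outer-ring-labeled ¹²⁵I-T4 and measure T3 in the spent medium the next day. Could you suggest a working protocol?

The detail that matters is that your tissue is nearly all progenitors. Comparable human organoids can contain active deiodinase-2 while their medium shows no T3, perhaps through retention or destruction by deiodinase-3. I cannot say that macaque cells behave identically, so make sonicates your main assay and test medium from sister wells to find out.

Sonicate washed, same-age pools on ice in phosphate buffer with EDTA and sucrose. Begin with 50–100 µg protein per 200 µL, supplying 20 mM dithiothreitol, 2 nM T4 and 100,000 cpm tracer purified that day. Put in 10 nM unlabeled T3 to limit loss of labeled product to deiodinase-3. Allow 1–3 hours at 37°C, then extract everything in the tube with two volumes of cold methanol and chromatograph the cleared liquid.

Subtract the tissue-free blank from the T3 count fraction, multiply by twice the pmol T4, and divide by mg protein and hours to obtain enzyme capacity. Stay in the linear range, below 20% consumption, and confirm that 100 nM T4 suppresses tracer conversion.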